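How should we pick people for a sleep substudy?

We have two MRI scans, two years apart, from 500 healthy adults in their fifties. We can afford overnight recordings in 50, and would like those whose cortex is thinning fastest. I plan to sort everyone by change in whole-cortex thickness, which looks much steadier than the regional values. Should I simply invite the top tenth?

Postpone the invitations until you have a later scan, if you can. At this age and interval, your list will mostly reflect measurement error. The global value looks steady because averaging reduces genuine variation in thinning roughly as much as noise, so it sorts people little better than an ordinary region.

To check, calculate R = S/(S + E/T), using longitudinal processing throughout. S is the variance of percent-per-year slopes in similar adults with four or more scans spanning over four years, adjusted for nonlinear age, sex and scanner effects. E is half the variance of percentage differences between rescans days to weeks apart. Borrow both from several cohorts, since any one can mislead. T is the sum of squared deviations of scan times from their mean.

With roughly normal slopes, only a fraction R of your selected group's apparent excess thinning is expected to be real. Adding a year-six scan lifts T from 2 to nearly 19, cutting slope error variance about ninefold if change is linear and errors are independent.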